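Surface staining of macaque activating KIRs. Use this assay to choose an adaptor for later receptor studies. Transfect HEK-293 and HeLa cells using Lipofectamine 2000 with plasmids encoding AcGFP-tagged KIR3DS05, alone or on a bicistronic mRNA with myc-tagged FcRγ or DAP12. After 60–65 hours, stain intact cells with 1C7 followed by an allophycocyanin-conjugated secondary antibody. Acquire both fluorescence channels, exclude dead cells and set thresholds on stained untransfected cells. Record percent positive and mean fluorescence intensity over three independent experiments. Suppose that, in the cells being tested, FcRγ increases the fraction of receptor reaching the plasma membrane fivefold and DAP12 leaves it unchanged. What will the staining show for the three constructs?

Because the cells are intact and dead ones are excluded, I expect allophycocyanin to report surface receptor, while AcGFP reports receptor anywhere in the cell. Neither line normally supplies FcRγ or DAP12, so the receptor-only construct gives a useful baseline.

Could unequal DNA delivery mislead me? The bicistronic plasmids are larger and may transfect or express somewhat less well. But creating or erasing a fivefold effect would take a difference of similar size, whereas I would expect roughly twofold at most from related plasmids. The two adaptor constructs are also nearly the same size, and AcGFP lets me compare cells with equal receptor expression.

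I also wonder whether overexpression lets receptor escape to the surface unaided. That could raise the baseline and compress differences in percent positive, but the fivefold gain is specified for these very cells, so intensity should still reveal it.

I therefore expect clearly stronger staining with FcRγ in both lines, approaching fivefold in background-subtracted mean intensity at matched AcGFP. Percent positive should rise too, though not necessarily fivefold. Receptor alone and receptor with DAP12 should show similar, low staining despite clear green fluorescence. I would choose FcRγ for the later studies.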